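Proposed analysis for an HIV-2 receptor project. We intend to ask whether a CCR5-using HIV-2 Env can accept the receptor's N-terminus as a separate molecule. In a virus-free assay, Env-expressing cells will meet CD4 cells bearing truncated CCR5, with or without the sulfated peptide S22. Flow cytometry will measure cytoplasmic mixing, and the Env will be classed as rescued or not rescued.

We will not call rescue absent from a 37°C coculture alone. One HIV-1 Env, and possibly others, fuses severalfold more when S22 is present throughout a cool hold, and adding it near the end forfeits that improvement. For HIV-2, this is a reason to compare schedules.

One arm will receive 200 μM S22 at mixing, followed by 2 h at 27°C and 2 h at 37°C. Another will receive that dose directly at 37°C. Each will have peptide-free controls. We will classify the Env using the hold if it clearly boosts peptide-dependent fusion, and using direct incubation otherwise.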